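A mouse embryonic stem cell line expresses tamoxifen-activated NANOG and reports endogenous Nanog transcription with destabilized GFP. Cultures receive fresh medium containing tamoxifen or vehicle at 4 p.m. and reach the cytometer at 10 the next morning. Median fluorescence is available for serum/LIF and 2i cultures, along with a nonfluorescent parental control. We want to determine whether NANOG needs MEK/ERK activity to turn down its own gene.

Start with what the cytometer records. An uninduced culture gives U = B + S, where B is background and S is the reporter baseline. Induction removes a fraction R of that baseline, giving I = B + S(1 − R). Therefore:

R = 1 − (I − B)/(U − B).

Because S varies with medium, each medium needs its own induced and uninduced pair, in at least three biological replicates.

R accumulates over 18 hours, so it tests ERK independence only if ERK is suppressed throughout. This is where 2i fails. Phosphorylated ERK (pERK) is undetectable for about 4 hours, but with CHIR99021 present it returns from about hour 8 despite 1 µM PD0325901, even in vehicle controls. Signaling is thus available for roughly 18 − 8 = 10 hours. Both dependence and independence then predict R > 0.

The predictions separate with PD alone in serum/LIF, where suppression lasts through 24 hours. Dependence now predicts R near zero, and Nanog autorepression does disappear in this medium. The procedure follows.

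1. To isolate each drug's effect, adapt cells for at least two passages to serum/LIF with nothing added, 1 µM PD, 3 µM CHIR, or both. Include serum-free 2i if you use it routinely.
2. To establish ERK exposure, blot pERK and total ERK at 1, 4, 8, 12, 16, and 24 hours, comparing PD and 2i on one membrane. Where pERK recovers, titrate one drug at a time.
3. Since weak induction or Nanog-low cells also give small R, confirm adequate induction everywhere.
4. Infer dependence if R collapses under continuous suppression but persists with the rebound. Corroborate without CHIR, using 2 µM SU5402 or Fgf4 deletion. Infer independence only if R survives verified suppression.

The timings derive from one cell background and findings elsewhere are mixed, so step 2 must supply your own values. Attributing repression in 2i to residual ERK remains an inference. Test it by retaining CHIR, raising PD until the rebound is gone, and remeasuring R.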